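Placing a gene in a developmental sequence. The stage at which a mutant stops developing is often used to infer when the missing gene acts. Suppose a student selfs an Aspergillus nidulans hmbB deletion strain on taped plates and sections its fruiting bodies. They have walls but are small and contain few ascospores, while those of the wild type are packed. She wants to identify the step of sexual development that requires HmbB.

She must first establish whether the arrest depends on the plate. This mutant apparently needs moderate oxygen restriction, and both taping and ordinary unsealed culture leave it nearly barren. She should grow it on 40–45 mL of complete agar per 9 cm dish, unsealed, in darkness at 37 °C, and section the few normal-sized cleistothecia at the colony perimeter. These fill with ascospores over four to six weeks, while viability dwindles toward zero. Spore formation is therefore possible without HmbB. Because the evidence is sparse, she should compare all three setups herself.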